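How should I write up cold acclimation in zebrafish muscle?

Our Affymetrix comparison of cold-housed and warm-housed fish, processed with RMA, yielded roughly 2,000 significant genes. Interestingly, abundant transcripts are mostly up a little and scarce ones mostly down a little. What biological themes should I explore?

Direction tracks abundance in your results, which suggests skew surviving RMA. It could account for most of those genes. Plot the between-group log2 difference against mean intensity. If the whole cloud tilts, select one rank-invariant set by repeatedly ranking within arrays and dropping the genes with the highest rank variance, reaching 5,000 in four equal cuts. Using only those genes, fit a lowess curve to each array's deviation from the gene-wise trimmed mean versus average intensity. Subtract it from all that array's values, and retest before looking for themes.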